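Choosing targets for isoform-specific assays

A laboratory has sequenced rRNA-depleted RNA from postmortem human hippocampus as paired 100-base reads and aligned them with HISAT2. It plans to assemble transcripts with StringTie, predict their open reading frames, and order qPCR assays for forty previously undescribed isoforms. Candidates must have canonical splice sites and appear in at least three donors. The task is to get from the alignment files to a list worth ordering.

Run EASTR on every alignment file, and on the guide annotation, before assembling anything. HISAT2 and STAR can split a slightly mismatched, unspliced read between nearby repeat copies, inventing an intron that then corrupts transcript models, reading frames and primer designs. Such junctions can have canonical sites, and they recur because donors share the repeats. In brain, expect rRNA depletion to raise the affected share of spliced alignments roughly five- to eightfold over poly(A) selection.

The screen aligns 100-base windows centered on the two splice sites, then counts genomic copies of the matching segments. When similarity spans both sites in register, it flags the junction if both segments are multicopy or the joined exonic ends occur contiguously in the genome. Other similar pairs need about ten copies each, and likely duplicated exons are spared. Repeat overlap alone is no reason for rejection.

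Assemble from the filtered files, confirm that nearly all reference transcripts remain, and inspect losses in tandem gene families. The screen has little experimental validation, so sequence the product of each chosen assay.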